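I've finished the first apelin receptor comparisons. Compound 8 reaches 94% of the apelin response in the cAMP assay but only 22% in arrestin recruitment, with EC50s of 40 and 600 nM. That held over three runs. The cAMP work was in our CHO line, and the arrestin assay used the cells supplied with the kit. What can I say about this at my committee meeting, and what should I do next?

You have a reproducible difference that is consistent with G protein bias, but doesn't yet establish it. I'd tell the committee: "Compound 8 is a near-full agonist for cAMP inhibition and a weak partial agonist for arrestin recruitment. The assays used different cells, so I'm now testing whether this reflects bias or low efficacy."

The main alternative is ordinary partial agonism. The cAMP response is amplified, so a weak agonist can reach the maximum when receptors are plentiful, whereas arrestin recruitment follows occupancy more closely. That could explain both the lower maximum and the fifteenfold potency gap. The kit's receptor tag and GRK levels could also contribute.

I'd proceed in this order:

1. Use your existing apelin curves. For each run, calculate log(Emax/EC50) for compound 8 minus that for apelin, then compare pathways with confidence intervals. This works when Hill slopes are near one; otherwise, use the operational model. Apelin may also lose considerable potency between assays.

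2. Reduce receptor reserve in the cAMP assay by titrating receptor DNA in parental CHO cells. If compound 8's maximum collapses while apelin's holds, amplification was flattering it. If it keeps pace with apelin even as apelin's maximum falls, bias is more convincing.

3. Measure both pathways in one cell background, ideally using Gi and arrestin BRET with matched receptor construct, temperature and timing. Include a time course, since kinetics can change apparent bias. If BRET isn't available, try measuring cAMP in the kit cells.

4. Test compound 8 against an EC80 of apelin in the arrestin assay. A partial agonist at the same site should pull the response down towards 22%. Also confirm that the cAMP effect is absent in parental cells, if you haven't already.

For the meeting, show both ligands' curves in each assay, with the individual runs visible. If there's time for only one experiment beforehand, do the receptor titration.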